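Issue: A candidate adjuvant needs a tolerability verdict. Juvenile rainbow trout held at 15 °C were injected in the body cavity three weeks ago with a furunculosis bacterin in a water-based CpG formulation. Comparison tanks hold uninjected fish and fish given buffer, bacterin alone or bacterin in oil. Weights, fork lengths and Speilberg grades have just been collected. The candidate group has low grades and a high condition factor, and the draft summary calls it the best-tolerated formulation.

Hold the verdict, because both reassuring numbers can occur in affected fish. Speilberg grades chiefly reflect adhesions, with pigment appearing only at 5–6, yet trout commonly develop pigment without adhesions even after bacterin alone. A water-based CpG formulation can also distend the abdomen with fluid while every lesion score stays low. Since K = 100 × weight (g) / fork length (cm)³, that fluid looks like good condition.

Take these corrective steps.

1. Draw more fish from all five groups now, and repeat near week ten. Swelling and bacterin-related pigment may subside while oil-related pigment builds. Keep both negative controls, because the injection itself can cause spots.

2. Look for a swollen abdomen before using the scalpel. Make a ventral cut clear of the injection site, log free fluid apart from leftover vaccine, and see whether the high-K fish are those holding fluid.

3. Retain Speilberg, but rate adhesions and pigmentation independently as none (0), single (1), moderate (2) or extensive (3). Search the fat underlying the injection site closely.

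4. Preserve the site and attached fat, heart, liver, spleen and anterior kidney in fixative, including those of apparently healthy fish. Assess inflammation and necrosis with hematoxylin and eosin. Add martius scarlet blue, in which red fibrin within vessels points to possible thrombosis.

5. Use concurrent controls to establish the background of fibrin, Mott cells, melanomacrophages and vacuolated liver cells. Compare timing, location and frequency before attributing any to treatment.

6. Test each score across groups by Kruskal–Wallis followed by Dunn's, one time point at a time. Tabulate fish affected over fish examined for all findings.

If resampling is impossible, review any saved images or tissues, claim only minimal adhesions at week three, and list what went unassessed. These patterns have limited support, so let your two samplings establish the time course. Neither vaccine-induced thrombosis nor harm from small spots has been established.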